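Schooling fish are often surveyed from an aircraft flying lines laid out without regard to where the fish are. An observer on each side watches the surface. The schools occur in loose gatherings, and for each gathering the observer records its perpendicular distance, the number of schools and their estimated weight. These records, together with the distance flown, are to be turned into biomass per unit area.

Start with what lies in the water. At biomass density D, a distance band of width Δ on both sides of lines of total length L holds, on average, 2ΔLD. If a fraction q is seen, recorded biomass is 2ΔLDq.

Observers then package this into sightings of mean biomass m, so the sighting count is n = 2ΔLDq/m.

Counts can therefore fall because q falls or because m rises. The latter happens when gatherings are split between observers near the line but logged whole farther out. A detection function, even with a size covariate, reads this as loss and inflates the estimate by the biomass-weighted mean of 1/p, where p is fitted detection probability. A spurious 0.8 adds 25%.

In the product nm, however, packaging cancels. So first plot total biomass and total schools in equal-width bands, bootstrapping transects to see whether noise hides a decline. If both stay flat out to w, use a strip transect: D = ΣB/(2wL), summing biomass B within w. If they fall, narrow the strip or fit detection, preferably to individual schools.

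Flatness suggests that q is constant but leaves its value unknown, so report a relative index.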